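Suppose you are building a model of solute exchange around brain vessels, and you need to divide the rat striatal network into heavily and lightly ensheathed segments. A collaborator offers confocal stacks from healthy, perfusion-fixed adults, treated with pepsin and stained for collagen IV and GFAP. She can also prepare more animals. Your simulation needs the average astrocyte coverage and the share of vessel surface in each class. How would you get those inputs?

Most of you would trace the collagen and see how much GFAP touches it. But in this preparation, the most heavily wrapped stretches often have faint or absent collagen IV staining, pepsin notwithstanding. You would be deleting members of the very class you want to model.

Call the missed fraction of surface f. True coverage equals (1 − f) times visible coverage, plus f times missed coverage. Purely as arithmetic, if you miss a quarter of the surface at 80% coverage and see the rest at 40%, you report 40% when the answer is 50%. No threshold recovers a long unstained stretch. Nor should you model it as missing basement membrane, since the antibody may simply have failed to get in.

So ask for those extra animals. First, and most important, label their vessels independently. Verify that the label survives processing, runs through the thickest GFAP sleeves, and leaves GFAP looking as it does after conventional fixation. A cold-perfused fluorescent dextran–acrylamide cast is a reasonable candidate. In mice, tomato lectin may miss roughly two fifths of vessel area, while fluorescent gelatin can reduce GFAP-positive area.

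Second, reconstruct the surface from that channel alone. Filling holes with GFAP makes your denominator depend on what you are measuring.

Third, compare how often GFAP-rich and GFAP-poor segments lack collagen, matching depth and caliber. This matters because the rat evidence is qualitative and limited to one antibody and retrieval protocol.

Fourth, measure the offset from your label to clearly apposed processes, and fix that as your contact distance.

Fifth, calculate for each animal 100 times the surface within that distance of GFAP, divided by total surface. Do likewise per segment to assign your classes.

Finally, repeat with only collagen-positive segments. Run the simulation on both sets of inputs, and you will see how far the shortcut would have moved your predictions.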